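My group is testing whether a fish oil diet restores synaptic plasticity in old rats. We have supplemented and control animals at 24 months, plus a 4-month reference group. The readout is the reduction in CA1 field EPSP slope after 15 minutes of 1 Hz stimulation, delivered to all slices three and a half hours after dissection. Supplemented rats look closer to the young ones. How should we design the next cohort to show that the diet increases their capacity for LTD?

Stimulate the next cohort about 5–7 hours after dissection, balancing times across all three groups. LTD takes hours to emerge in slices, and longer in old ones, so your aged controls may catch up untreated. The diet might only be speeding that process. The window comes from one laboratory and is unverified for your diet, so plot LTD against time and confirm that every group has leveled off. Claim greater capacity only if the benefit persists there. Report the early effect separately, since its relevance to living animals is unknown.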